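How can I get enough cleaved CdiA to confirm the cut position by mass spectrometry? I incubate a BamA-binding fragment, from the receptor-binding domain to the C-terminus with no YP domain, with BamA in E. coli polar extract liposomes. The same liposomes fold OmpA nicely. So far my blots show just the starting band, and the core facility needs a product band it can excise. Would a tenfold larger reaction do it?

Scaling up is unlikely to help, because extract does not support detectable cleavage. OmpA folding tests BamA's catalytic activity, whereas CdiA seems merely to dock there before inserting itself. Remake the proteoliposomes with DMPC (14:0 PC), the best of the saturated C10–C14 phosphatidylcholines that support this reaction. Incubate 1 µM CdiA with 2.5 µM BamA for four hours at a steady 25 °C, and most of it should convert. Include empty DMPC vesicles, where only about a tenth should cleave. Once you see that difference, excise the product from the BamA reaction.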